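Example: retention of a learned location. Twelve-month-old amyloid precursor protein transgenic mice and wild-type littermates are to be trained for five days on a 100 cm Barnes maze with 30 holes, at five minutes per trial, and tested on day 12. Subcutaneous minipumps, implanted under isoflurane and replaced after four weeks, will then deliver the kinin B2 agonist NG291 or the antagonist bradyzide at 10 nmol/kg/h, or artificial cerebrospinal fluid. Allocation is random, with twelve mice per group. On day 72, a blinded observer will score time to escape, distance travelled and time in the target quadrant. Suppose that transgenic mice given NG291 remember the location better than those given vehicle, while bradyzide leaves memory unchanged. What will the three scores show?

Let's walk through what else the mice experience. Isoflurane, two operations and the bulk of a pump could affect activity or willingness to enter a hole. The vehicle group gets all of these too, and surgery comes weeks before the final test, so they are unlikely to create a treatment difference.

Next we have the drugs. B2 agonism can affect blood pressure and pain sensitivity, so could movement masquerade as memory? It would take a substantial change in speed or exploration, which seems unlikely with this low, slow infusion. We can also see it in our own scores, because distance divided by time gives speed. Moving faster would shorten escape time without shortening the route, while sluggishness would lengthen escape time. Neither would readily produce a quicker, shorter search concentrated in the correct quadrant.

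Then we have the escape box, which ends the trial. A mouse that finds it quickly has fewer seconds to spend anywhere, so we should express quadrant time as a share of the trial, with about 25% expected from an undirected search.

Given the assumed memory benefit, we expect NG291-treated transgenic mice on day 72 to escape sooner, travel a shorter distance and spend a greater share of their time in the target quadrant than vehicle-treated transgenics, although their raw seconds there need not rise. Bradyzide-treated mice should resemble vehicle on all three scores. With similar speeds and comparable day 12 performance, we can read that pattern as better retention of the location.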